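A flat trace can tempt you to credit ATP synthase with all the ATP that starved Zymomonas bacteria make after an acid pulse. The mutant giving that trace lacks the enzyme's catalytic part, but is also inexplicably poor at making ATP from glucose, which needs no synthase.

Low T cell counts can similarly suggest poor proliferation in iNOS-deficient mice given radiation and new marrow. Yet their lymph nodes can fail to recruit cells in the first place, possibly because vessels do not widen. The mechanisms need not match: both preparations have lost an ability that the experimenter assumed was preserved.

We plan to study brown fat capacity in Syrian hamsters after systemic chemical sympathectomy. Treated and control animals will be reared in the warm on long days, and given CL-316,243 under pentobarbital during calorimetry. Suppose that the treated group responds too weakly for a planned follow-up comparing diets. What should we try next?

A broad intervention can weaken the machinery supporting a response, so that its intended target seems to have failed.

| Case | Meant to remove | Also impaired | Tempting inference |
|---|---|---|---|
| Bacteria | Synthase activity | Other ATP production | Synthase does everything |
| Marrow transfer | Host blood cells | Recruitment | T cells divide poorly |
| Hamsters | Nerves to fat, and movement | Possibly oxygen delivery | Brown fat is defective |

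Mice with widespread sympathetic loss can show large deficits under pentobarbital despite normal brown fat, probably through inadequate cardiopulmonary support. Hamsters may do likewise, but that needs checking.

Try awake calorimetry next. Acclimate the animals for about 90 minutes in a thermoneutral chamber, inject saline to reveal the handling response, and give CL after they settle. Pilot the dose, starting from the mouse value of 1 mg/kg. Then measure respiration in freshly dissociated brown fat. If anesthesia is responsible, the gap should narrow in awake animals, and the cells should respire normally.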